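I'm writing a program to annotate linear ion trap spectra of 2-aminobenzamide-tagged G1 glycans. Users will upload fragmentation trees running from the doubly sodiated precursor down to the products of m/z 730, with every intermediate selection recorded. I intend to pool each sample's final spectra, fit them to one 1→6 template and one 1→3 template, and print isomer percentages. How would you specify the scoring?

Make the precursor history an input to the score, and keep different routes apart. Pure 6-G1 gives losses of 60, 90 and 120 Da at about 5:3.5:1 if the core departs last, but about 4:6:1 if its 3-arm departs last. A fit using only the first template would attribute the extra 90 Da loss to 3-G1 that isn't there. I would build it as follows.

1. Parse each tree to confirm that m/z 730 is the C-type ion left after loss of the shorter arm and core GlcNAc residues. Record which was removed last, and average only scans sharing that history.

2. Extract the intensities at m/z 670, 640 and 610 as L60, L90 and L120.

3. Mark a spectrum as matching 1→3 only when L90 ≥ 5 × L60 and L90 ≥ 5 × L120. Being the largest of the three is insufficient.

4. Test for 1→6 according to route. For core-last spectra, scale L60 to 5 and accept L90 from 2.5 to 4.5. For arm-last spectra, scale L60 to 4 and accept L90 from 5 to 7. In either case, the scaled L120 must lie between 0.5 and 1.5.

5. Combine the routes. Output 6-G1 when both match their own 1→6 template, and 3-G1 when both pass the fivefold test. If a user can obtain only one route, apply its criteria and state which was used.

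6. Return “unassigned” for conflicting or nonmatching patterns, without converting the misfit into percentages. Prompt the user to look for co-isolated fragments of the same mass and to calibrate with both pure isomers before claiming a mixture.

7. Flag uploads involving other glycans, other instruments or permethylation, for which the route dependence has not been established.

Implement the history parser first, and have your upload page ask for both cleavage orders.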